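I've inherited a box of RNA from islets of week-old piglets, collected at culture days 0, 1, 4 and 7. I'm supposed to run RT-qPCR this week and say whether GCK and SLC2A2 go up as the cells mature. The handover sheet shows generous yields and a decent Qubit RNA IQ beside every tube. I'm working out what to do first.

Ordinarily I'd trust IQ and calibrate to day 0, but IQ can pass shredded RNA that hardly amplifies, making later expression look increased. I'll presume days 0 and 1 are degraded, with RNA integrity numbers (RIN) of about 2 to 3. Every tube goes on the Bioanalyzer first. I need comparable RINs, ideally 7 or higher, and will reject those under 5, starting from day 4 if necessary. Since evidence against IQ is scant, I'll also check whether it tracks RIN and reference Ct from my best tubes to my worst.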